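When you add something that changes to something that doesn't, the proportional change in the sum is smaller than the one you set out to find.

Consider cells growing on fluorescent gelatin. They eat holes directly below themselves, and also at a distance, probably through protease shed in vesicles. A manipulation can alter the distant holes much more than the local ones. Count them together and you underestimate that effect; look only under cells and you miss it.

Or consider testing Cas9 on a plasmid injected into zebrafish embryos. Extract all the DNA and an active guide can seem useless, probably because plasmid outside the nuclei escapes editing. Isolating nuclei removes that background. In each case, you need to measure the responsive portion by itself.

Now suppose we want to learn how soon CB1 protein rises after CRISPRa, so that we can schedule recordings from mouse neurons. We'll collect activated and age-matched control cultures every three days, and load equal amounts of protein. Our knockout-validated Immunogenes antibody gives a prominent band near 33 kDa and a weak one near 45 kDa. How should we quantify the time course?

Those bands are our two kinds of hole, or our two pools of plasmid. If one stays constant, their sum may clear the noise late or never, and we'll postpone recordings needlessly. Unlike the embryo DNA, our material comes already separated, so we need only keep it apart during analysis.

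And the prominent band can indeed stay constant, while the weak 45 kDa band grows two- to fivefold. A knockout tells you nothing about which will follow added transcription. The picture isn't consistent between laboratories, so verify it in a pilot alongside mRNA. Declare the upper band your primary readout, establish the linear range of both, and compare each normalized band with its age-matched control. Show both time courses, and schedule recordings from the rise at 45 kDa.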